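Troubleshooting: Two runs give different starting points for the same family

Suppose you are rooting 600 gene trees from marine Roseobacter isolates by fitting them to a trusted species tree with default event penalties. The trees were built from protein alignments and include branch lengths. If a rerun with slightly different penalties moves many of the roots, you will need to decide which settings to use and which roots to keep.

Roots inferred by parsimonious reconciliation depend on the price of transfer, and in simulated prokaryotic families a higher price gives more accurate roots. This holds even when transfer is very frequent, so matching a low cost to a common event makes matters worse.

1. Rerun with loss/duplication/transfer costs of 1/2/5 in place of 1/2/3.
2. Look for roots that separate just one or a few sequences from the rest. Heavy transfer pushes roots toward the tips, and the new cost only partly corrects this.
3. Root the widespread families again by minimal ancestor deviation (MAD), which uses branch lengths to minimize departure from a molecular clock.
4. Compare how often the methods recover a trusted, reasonably balanced deepest species split that transfers rarely cross. If MAD finds it where reconciliation gives near-tip roots, suspect transfer.

MAD's support in real families is indirect, resting on plausibly balanced roots. For these sequence-derived trees, adopt it for families with moderate or heavy transfer, and retain the 1/2/5 result for families with few events.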